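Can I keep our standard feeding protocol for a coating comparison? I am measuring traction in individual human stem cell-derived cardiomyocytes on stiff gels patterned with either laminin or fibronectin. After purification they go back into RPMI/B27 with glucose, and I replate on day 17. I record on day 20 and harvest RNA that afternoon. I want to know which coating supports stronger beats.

The usual first choice is standard glucose medium, and it suits your experiment. Remaining in lactate becomes useful when single cardiomyocytes must last toward day 40, because glucose-fed cells can lose strength and die earlier over those weeks, especially on stiff gels. Your day 20 harvest comes before that becomes a concern. Feed both groups identically, make sure they follow 1 Hz stimulation, and compare geometric mean forces within each batch. Reports on media are inconsistent between labs, so check attachment and viability on both coatings in your own hands.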